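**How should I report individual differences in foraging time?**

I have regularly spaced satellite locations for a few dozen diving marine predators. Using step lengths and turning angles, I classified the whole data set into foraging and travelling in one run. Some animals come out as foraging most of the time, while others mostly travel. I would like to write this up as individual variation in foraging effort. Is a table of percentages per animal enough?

**Best answer**

First find out whether your travellers are searching over wider areas. With one shared search category, slow, winding movement around patches often ends up as travel. How much depends on the animal, which can create the very variation you describe.

Run pooled hidden Markov models with two and with three movement states, holding non-diving and poorly located intervals as separate known states. Use gamma steps, zero-mean wrapped Cauchy angles and around 25 sensible random initialisations. From shortest and most tortuous to longest and straightest, the three states are focused search, broad search and transit.

Now inspect the distributions and map both results, especially for your travellers. Keep the third state if it takes over the winding stretches and leaves transit fast and directional. Discard it if it makes no sense on the tracks, however good its BIC, because BIC often prefers extra states. Transitions that reach and leave focused search via broad search add support.

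Your table should show focused, broad and total search beside the original percentages, so readers can see which differences survive. Say "putative foraging" unless you have independent evidence of feeding.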